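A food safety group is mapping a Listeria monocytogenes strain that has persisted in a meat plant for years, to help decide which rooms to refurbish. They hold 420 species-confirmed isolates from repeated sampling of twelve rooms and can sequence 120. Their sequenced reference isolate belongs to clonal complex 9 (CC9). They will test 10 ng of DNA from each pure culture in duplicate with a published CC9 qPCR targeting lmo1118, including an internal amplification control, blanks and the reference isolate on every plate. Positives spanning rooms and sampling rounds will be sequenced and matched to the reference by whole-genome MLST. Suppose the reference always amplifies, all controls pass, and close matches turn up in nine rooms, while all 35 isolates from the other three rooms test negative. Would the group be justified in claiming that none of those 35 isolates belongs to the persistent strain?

A failed reaction is an unlikely explanation for these negatives. Ten nanograms of Listeria DNA is about three million genomes, far above any reasonable detection limit. The internal control argues against inhibition, the duplicates against a pipetting slip, and the cultures are pure and species-confirmed. I accept that the 35 isolates lack an amplifiable target.

Must every member of the persistent strain carry that target? Clonal complexes are defined by seven housekeeping genes, and the strain is defined here by whole-genome similarity. The lmo1118 gene is an accessory marker associated with CC9, and a bacterium can lose it without changing either identity. Years in a plant give a strain time to split into sublineages, and one deletion could make a descendant negative while leaving it a close match by whole-genome MLST. The reference amplifying on every plate shows only that this one isolate has the gene.

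The matches in nine rooms show that the screen finds some members of the strain, but they cannot reveal what it misses, because only positives get sequenced. Nor can I treat 35 negatives as 35 independent reassurances. Repeated sampling of a room may recover the same resident clone, so a single deletion followed by local spread could account for all three rooms. Those rooms would then be recorded as free of the strain, perhaps left out of the refurbishment, and remain able to reseed the others.

Unrelated Listeria strains occupying those rooms is still the explanation I think more likely, but the planned data would look identical either way. Sequencing a few negatives per room would catch a dominant variant, though it could not support a statement about every isolate. Sequencing all 35 leaves 85 places, about nine for each remaining room, which should be enough to establish presence there.

I would therefore withhold the claim and give 35 of the 120 sequencing places to those isolates. Until then, the group can report only that they tested negative for lmo1118.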